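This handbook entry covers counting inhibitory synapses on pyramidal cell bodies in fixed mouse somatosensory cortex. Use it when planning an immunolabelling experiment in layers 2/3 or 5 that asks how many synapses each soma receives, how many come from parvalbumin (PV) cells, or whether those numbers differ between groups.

1. Keep gephyrin out of the initial definition. It is undetectable at around a fifth to a third of these synapses, PV synapses included, so requiring it lowers the count.

2. Image serial 70 nm sections by array tomography, which helps separate closely packed structures.

3. Require GAD, VGAT and synapsin together on at least two successive sections, plus adjacent GABA-A receptor α1 on at least one. Contact alone does not establish a synapse. This rule is supported by routine use rather than formal comparison, and it omits synapses without detectable α1.

4. Score PV and gephyrin afterwards, so that neither decides what counts as a synapse.

5. Check your material, because laboratories report different results. In about three mice per group, choose about 100 PV/VGAT contacts each with soma-facing α1, blind to gephyrin. Then search every plane for gephyrin. Use neighbouring dendrites as a staining control and shifted channels to estimate chance overlap.

6. Allow gephyrin-based PV counts if nearly all contacts are positive in every group, well above chance. Otherwise, confirm at high resolution that the negatives are synapses and use the count from step 3.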